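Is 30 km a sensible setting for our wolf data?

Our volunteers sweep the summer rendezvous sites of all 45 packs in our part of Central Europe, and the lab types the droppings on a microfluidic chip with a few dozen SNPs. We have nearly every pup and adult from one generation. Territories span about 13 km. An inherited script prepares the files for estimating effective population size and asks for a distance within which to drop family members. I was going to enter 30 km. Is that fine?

Undispersed young cluster within their parents' territory, so that is the scale at which to thin first-degree pairs. Enter about 13 km. Although dropping more kin should in theory raise sibship-based effective size, doubling the distance in a near-census can lower it by a third or more, possibly by discarding neighbouring breeders. Check your estimate against the demographic expectation, roughly your 45 packs. Support for this is slim and comes from microsatellites, so also try 10, 20 and 30 km, with equally sized random subsamples to reveal any sample-size effect.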